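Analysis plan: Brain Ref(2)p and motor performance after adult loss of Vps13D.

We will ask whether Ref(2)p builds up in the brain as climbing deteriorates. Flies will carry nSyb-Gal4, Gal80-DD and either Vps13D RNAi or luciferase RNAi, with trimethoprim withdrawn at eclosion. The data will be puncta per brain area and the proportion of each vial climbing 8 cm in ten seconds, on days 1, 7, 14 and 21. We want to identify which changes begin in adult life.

Eligible cohorts. Only flies reared on 1 mM trimethoprim at 18°C throughout development will enter the analysis. On the same food at 25°C, nSyb-Gal4 is incompletely repressed, and Vps13D RNAi causes larval mitophagy defects and poor climbing at emergence. Such damage would resemble rapid adult degeneration. The lower temperature reduces driver output and makes repression much more complete. Eclosion rate will not count as evidence of repression, since even impaired animals nearly all eclose.

Induction. Newly eclosed adults of both genotypes will move to drug-free food at 25°C. Flies for the day-1 brain sample will be fixed before this transfer.

Cellular baseline. We will compare genotypes for mitochondrial size in larval motoneurons and for Ref(2)p in day-1 brains, because climbing is insensitive to faint leak. We expect mildly enlarged larval mitochondria and an initial Ref(2)p excess, the latter probably reflecting leak in pupae. Both will be reported as developmental.

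Behavioral baseline. We will estimate the day-1 climbing difference and its confidence interval. We expect the knockdown flies to start at control levels.

Models. Scorers will be blind to genotype. Climbing will be analyzed by binomial mixed regression, with genotype, age and their interaction as fixed effects and vial as a random effect. Puncta density will be modeled with the same fixed effects, using the brain as the unit. For each outcome, the main contrast will be the genotype difference at each later age minus the genotype difference on day 1.

Interpretation. An outcome that matches the control at baseline and diverges later will be called adult-onset. An outcome that differs at baseline and then diverges further will be described as a developmental defect that progresses in adults. If an initial difference stays constant, we will report it as developmental only.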